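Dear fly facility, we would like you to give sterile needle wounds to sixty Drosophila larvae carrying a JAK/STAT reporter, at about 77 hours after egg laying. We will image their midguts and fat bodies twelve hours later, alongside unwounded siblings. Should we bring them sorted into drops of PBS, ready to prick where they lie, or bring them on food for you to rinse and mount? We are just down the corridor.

Thanks for asking, since your choice decides what surrounds each animal when its wall is pierced. That moment matters for anything held taut from within, because the pressure that maintains its shape can also force its contents through a new opening.

With larvae of this age in PBS, the gut and fat body regularly come through the wound, and we couldn't promise otherwise with our finest needles. Those are both of your target tissues. Ready-made drops would save a few minutes, but leave you fewer larvae, and reporter signal from a damaged gut might pass for signalling from the skin.

Please bring them on food, so that we can puncture them under mineral oil. This keeps the organs inside, although the support is hands-on experience and the explanation isn't known. We will rinse them, place them in 50 µL of oil on a parafilm stack, and make one lateral puncture in abdominal segment 7 or 8. They will then stay in the oil on ice for ten minutes, as will the unwounded siblings, before going onto fresh food. We will remove any with tissue protruding. Please send a small trial batch first, so that counts of extrusion and next-day survival can tell us how many extras you need.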